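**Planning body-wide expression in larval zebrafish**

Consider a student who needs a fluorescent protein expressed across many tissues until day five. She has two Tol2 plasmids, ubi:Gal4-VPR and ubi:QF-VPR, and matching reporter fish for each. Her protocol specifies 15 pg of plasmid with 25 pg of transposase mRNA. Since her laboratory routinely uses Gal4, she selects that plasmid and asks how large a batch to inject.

She should choose QF-VPR before calculating a batch size. Both drivers activate reporters within hours, but Gal4's DNA-binding domain makes sustained, widespread expression far more toxic. Under these conditions, expect almost no Gal4-VPR larvae to reach day five, whereas most QF-VPR larvae should. Larger batches cannot compensate, because the few survivors probably express weakly. Dose guidance comes largely from one laboratory, so she should pilot 1, 3, 7.5 and 15 pg with transposase. The batch size is then her target divided by the healthy, fluorescent fraction on day five, plus a margin.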